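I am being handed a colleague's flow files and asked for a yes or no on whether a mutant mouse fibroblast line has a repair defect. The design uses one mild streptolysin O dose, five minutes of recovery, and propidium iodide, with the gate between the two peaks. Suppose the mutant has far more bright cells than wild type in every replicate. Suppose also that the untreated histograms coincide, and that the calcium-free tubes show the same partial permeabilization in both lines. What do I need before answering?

A rushed verdict from this design can call a leaky line healthy. That happens when the bright fractions look alike while the mutant's dim peak has crept rightward beneath the gate. A tie would therefore send me to a range of doses and a second gate at the top of the untreated population. The effect isn't seen equally in every lab, so I would have to check it by scoring our files both ways.

But I have no tie to explain. The mutant is already far ahead in bright cells, in every replicate, with the ordinary gate. Any faintly stained mutant cells that the gate overlooks would not cancel that excess.

Could the mutant simply be taking more damage, or starting out brighter? The calcium-free tubes match at a dose that leaves room for a difference, so wounding is comparable. The untreated histograms match too.

More doses would describe the defect more fully, but I was only asked whether there is one. I will keep the single dose and the existing gate, and answer yes.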